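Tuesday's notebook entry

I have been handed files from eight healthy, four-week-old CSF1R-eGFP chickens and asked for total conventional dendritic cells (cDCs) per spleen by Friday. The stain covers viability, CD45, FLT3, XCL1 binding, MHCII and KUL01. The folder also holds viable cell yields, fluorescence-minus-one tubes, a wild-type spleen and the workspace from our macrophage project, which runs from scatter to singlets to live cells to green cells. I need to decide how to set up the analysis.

I could hang a cDC gate under the green population, since cDCs express CSF1R. But that assumes the reporter follows the protein, and it doesn't do so reliably. Roughly one splenic cDC in five is dim or negative for eGFP with undiminished surface CSF1R. A gate drawn for macrophages could cost me even more, because they outshine the green cDCs. So my main job is to build a fresh hierarchy with no eGFP requirement.

I'll begin with loose leukocyte scatter, then singlets, then dye-negative cells. I need that viability step because dead cells pick up XCL1 and would pass as XCR1-positive. CD45-positive cells come next.

All of those go onto FLT3 versus XCL1, where the FLT3-high XCR1-positive cluster gives my total. The minus-XCL1 tube will place the XCR1 line. I'll put the FLT3 line just beneath the bright cluster, since the weaker staining includes green macrophage-like cells and a non-green mixture.

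For each bird, I'll calculate (cluster events ÷ live singlet events) × that preparation's viable yield.

Then I can look at eGFP within the cluster, using the wild-type spleen for the boundary. I expect a non-green minority, and it stays in the total. If I see none, I'll check whether the old gate crept back or someone thresholded on eGFP during acquisition.

I also want nearly all FLT3-high cells to bind XCL1, and both eGFP fractions to be MHCII-high and KUL01-negative. MHCII alone wouldn't convince me, as FLT3-low macrophage-like cells have plenty. CD3 and Bu-1 should be negative too, but I can't check them with this panel.

I won't treat one in five as a constant, given how little evidence lies behind it. Each bird gets its own measured percentage. My report will add that other dendritic types might have lower FLT3, and that infected birds or other tissues would need revalidated gates.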